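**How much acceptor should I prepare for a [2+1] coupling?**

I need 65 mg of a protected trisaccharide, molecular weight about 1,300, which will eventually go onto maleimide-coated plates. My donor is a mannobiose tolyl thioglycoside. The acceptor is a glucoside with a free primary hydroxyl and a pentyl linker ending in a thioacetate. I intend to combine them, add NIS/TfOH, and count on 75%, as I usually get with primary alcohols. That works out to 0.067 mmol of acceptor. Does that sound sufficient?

Preactivate your donor, and put the acceptor in only after the promoter has been used up. That matters far more than how much you prepare. Your thioacetate is a probable second target for any reagent that activates thioglycosides, so combining everything could give next to nothing, whether you use NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf.

With preactivation, about 70% is attainable, although 50% is a safer assumption for a new pair. Dividing 65 mg by (1,300 × 0.50) gives 0.10 mmol of acceptor. At that scale, do the following.

1. Dissolve 0.11 mmol of donor in 1.1 mL of dry dichloromethane. Give it half an hour with activated 4 Å sieves, then chill it to −78 °C.
2. Inject 0.33 mmol of AgOTf in 1:1 ether/dichloromethane directly into the solution and wait five minutes.
3. Add 0.11 mmol of p-TolSCl from a microsyringe. Resist adding extra, because leftovers endanger your linker. The color should vanish in seconds.
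4. Take a TLC. The donor should be gone in about ten minutes. Persistent donor or color means you should examine your reagents before risking any acceptor.
5. Only at this point, trickle in the 0.10 mmol of acceptor in dichloromethane along the cold glass.
6. Bring the bath to −20 °C over an hour. When no acceptor remains, add diisopropylethylamine and pass the mixture through Celite.

After purification, get a mass spectrum and find the S-acetyl resonances, around 2.3 ppm for proton and 195 ppm for carbon. Losing the starting material does not establish that you made the trisaccharide.

This advice rests on a small range of compounds, and the attack on sulfur is an inference. Rehearse at a fraction of the scale and recalculate from what you isolate. Should your activated donor prove too short-lived, use an imidate or attach the thioacetate afterward.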